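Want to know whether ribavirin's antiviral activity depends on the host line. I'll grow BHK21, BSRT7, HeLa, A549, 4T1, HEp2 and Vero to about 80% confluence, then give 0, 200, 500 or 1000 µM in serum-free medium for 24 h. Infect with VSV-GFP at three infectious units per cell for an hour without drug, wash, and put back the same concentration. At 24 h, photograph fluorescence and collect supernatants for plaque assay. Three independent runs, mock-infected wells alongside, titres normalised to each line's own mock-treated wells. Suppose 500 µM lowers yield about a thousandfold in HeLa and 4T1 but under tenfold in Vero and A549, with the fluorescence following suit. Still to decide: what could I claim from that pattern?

My first question is whether ribavirin simply kills HeLa and 4T1 more readily, since dead cells give neither virus nor fluorescence. To explain a difference of over a hundredfold by cell loss, nearly the whole monolayer would have to go. Ribavirin over two days is mainly cytostatic, and cultures starting at 80% confluence without serum have little growth to lose. I would expect cell numbers to differ by a fewfold at most, and wholesale death would be obvious in drug-treated, mock-infected wells. A viability reading there would document this.

Could drug carried into the plaque assay suppress titres? It is heavily diluted and starts at the same concentration for every line, and the fluorescence agrees independently, so I dismiss that too. Normalising within each line handles the differences in baseline yield.

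I would claim that ribavirin's activity against VSV depends strongly on the host line under these conditions: at 500 µM, the 24-hour yield falls about three logs in HeLa and 4T1 but less than one in Vero and A549. I would call the latter relatively resistant and show the other doses alongside. The pattern does not identify the cause, which could involve uptake, phosphorylation or nucleotide pools.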